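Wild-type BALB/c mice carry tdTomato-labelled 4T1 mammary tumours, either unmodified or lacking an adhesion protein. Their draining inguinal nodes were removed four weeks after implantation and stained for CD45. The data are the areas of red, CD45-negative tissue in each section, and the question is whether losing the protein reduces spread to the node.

Tumours shed tdTomato into lymph. In immunocompetent hosts, follicular dendritic cells retain it, apparently as immune complexes, whether or not cancer cells arrive. They lack CD45, so measured area equals metastasis, M, plus follicular deposit, F.

The group ratio is therefore (M₁ + F₁)/(M₂ + F₂), which approaches one when deposits are large and similar.

To remove F, outline follicles with IgD, exclude signal tracing CD21/35-bright networks, and count only intact, tdTomato-filled cells. Because M also depends on growth, compare size-matched primaries. Evidence comes from one model, so measure F separately in yours.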